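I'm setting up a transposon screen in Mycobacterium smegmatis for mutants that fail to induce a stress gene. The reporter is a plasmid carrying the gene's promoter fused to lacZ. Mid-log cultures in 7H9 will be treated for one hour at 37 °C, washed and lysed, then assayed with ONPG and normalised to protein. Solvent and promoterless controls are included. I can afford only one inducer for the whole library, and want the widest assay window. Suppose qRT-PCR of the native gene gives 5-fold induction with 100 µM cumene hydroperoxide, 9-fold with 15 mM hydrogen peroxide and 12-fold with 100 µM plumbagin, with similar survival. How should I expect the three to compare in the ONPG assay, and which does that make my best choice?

Your qRT-PCR ranks plumbagin first, hydrogen peroxide second and cumene hydroperoxide third. The ONPG assay, however, requires the cells to translate that message into a large, active tetramer during the same hour that they are being oxidised. Similar survival shows that they can recover afterwards, but says little about protein synthesis during exposure.

Hydrogen peroxide at 15 mM is a heavy dose. Besides triggering the sensor, it damages iron-containing enzymes and can stall translation, so message could accumulate while little enzyme is made. Catalase, if your 7H9 supplement contains it, would shorten the exposure, but I would not count on enough recovery within the hour.

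Plumbagin has a similar problem despite its lower concentration. It cycles repeatedly, consuming reducing power and generating superoxide, and it also reacts with thiols and disturbs respiration. At 100 µM, I would expect sustained pressure on energy supply and amino acid synthesis, which could cost much of its transcript advantage.

Cumene hydroperoxide can oxidise lipids and thiols too, but it does not regenerate itself, and the cells have enzymes that reduce it. At 100 µM, it seems the likeliest to activate the promoter while leaving translation working.

The other complications look smaller. Plumbagin is coloured and could add absorbance near 420 nm, but washing should remove most of it. Washing likewise limits direct attack on the enzyme in the lysate. Solvent effects and vector background are covered by your controls. Normalising to protein corrects for cell recovery and lysis, although it cannot correct for stalled synthesis, since most of that protein predates treatment. Pre-existing beta-galactosidase will also compress all three ratios.

I would choose cumene hydroperoxide, expecting it to give the widest window, probably below fivefold, with the other two falling well short of their RNA values in an order I cannot confidently call. Before committing the library, run the parent reporter strain once with all three under the exact screening conditions, including the promoterless controls. I am moderately confident, since the reversal is an expectation from how these oxidants act, and plumbagin is the likeliest to prove me wrong.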